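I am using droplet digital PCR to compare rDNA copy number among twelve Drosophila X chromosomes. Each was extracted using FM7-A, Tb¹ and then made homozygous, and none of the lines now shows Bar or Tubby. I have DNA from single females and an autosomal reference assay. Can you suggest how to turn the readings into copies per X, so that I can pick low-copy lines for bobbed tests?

Clean up the fourth chromosomes first, because halving each female's total could count rDNA from elsewhere. FM7-A is an X;4 translocation whose rDNA and essential X tip travel on an unmarked fourth. Balancer males must carry it, so they cannot be homozygous for another fourth, and it can persist after Bar and Tubby are gone. Using FM7c to preserve each X, make every line homozygous for a recessive fourth-chromosome marker, which excludes the hidden piece. Then extract fresh DNA, halve the copies per diploid genome, and use only these lines for bobbed tests.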